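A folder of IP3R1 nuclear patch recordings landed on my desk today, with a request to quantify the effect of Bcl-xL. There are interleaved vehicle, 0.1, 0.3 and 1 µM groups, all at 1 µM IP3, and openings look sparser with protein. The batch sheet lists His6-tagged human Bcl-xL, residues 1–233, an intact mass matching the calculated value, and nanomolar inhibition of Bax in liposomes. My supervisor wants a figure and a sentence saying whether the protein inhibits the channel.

What Bcl-xL does in a patch can depend on whether it still carries its C-terminal anchor. Trouble arises when someone deletes the tail for solubility, or bacteria clip it unnoticed, and a flat response is then read as a lack of regulation. Good folding would not exclude that, and neither would success with anchorless Bcl-2.

Here the construct runs to residue 233, and the measured mass says the tail survived purification. The liposome result also establishes activity on a membrane. I have no reason to remake anything, and I can analyze these traces in the normal way.

First, I will mask the treatment labels and apply the same rules for seal quality, noise and minimum duration to every file. I will confirm from the logs that voltage, free Ca²⁺ and ATP were matched.

Second, I will estimate the number of active channels in each patch and idealize the trace with a half-amplitude threshold. Short records with rare openings need care, because they make channels easy to undercount.

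Third, I will calculate open probability as the time-averaged number of open channels divided by the number of active channels. Each patch contributes one value, however many events it contains.

Fourth, I will unmask the labels, plot every patch against protein concentration, and compare each dose with vehicle. I will give confidence intervals, adjust for the three comparisons, and account for patches sharing a nuclear preparation. Fractional inhibition is one minus the treated mean divided by the vehicle mean.

Finally, I will write the sentence. If the numbers bear out my impression, it will say that purified full-length Bcl-xL lowers IP3R1 open probability at 1 µM IP3 under our recording conditions. It will not extend to threshold IP3 or living cells, which these files do not cover. I can start on the traces this afternoon.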